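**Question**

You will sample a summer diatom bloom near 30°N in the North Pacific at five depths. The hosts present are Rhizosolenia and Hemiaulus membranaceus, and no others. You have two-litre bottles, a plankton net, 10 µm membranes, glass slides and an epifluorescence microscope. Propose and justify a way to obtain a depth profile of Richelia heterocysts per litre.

**Model answer**

The routine method would identify a symbiont in several hosts by a single property, its orange fluorescence. Such a method undercounts whenever some variety of the target lacks the identifying property. The region and season bring this to mind, because Richelia in Hemiaulus hauckii there can fluoresce only red and disappear on filters, so that it must be scored by shape in live, crushed cells.

That failure requires a host whose symbionts take the hidden form. This bloom contains no H. hauckii, and Richelia in both hosts present shows orange on filters in these waters. Direct counting is therefore appropriate.

I would filter a measured volume from each depth, locate the yellow-orange trichomes under epifluorescence, and count their terminal heterocysts, recording the host species. Dividing each count by the volume filtered gives the profile.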